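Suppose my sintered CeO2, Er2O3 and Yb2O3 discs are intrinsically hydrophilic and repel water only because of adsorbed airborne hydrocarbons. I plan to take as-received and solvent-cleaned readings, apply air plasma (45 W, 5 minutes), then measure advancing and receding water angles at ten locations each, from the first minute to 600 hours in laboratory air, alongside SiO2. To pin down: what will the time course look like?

Air plasma strips hydrocarbons, but it also hydroxylates the surface and may shift cerium's oxidation state. These oxides hydroxylate in humid air anyway, and erbium and ytterbium stay trivalent. If the clean surfaces are already hydrophilic, extra hydroxyls can only lower an already small starting angle, and will not prevent hydrocarbons from returning.

I therefore expect high as-received angles, a partial drop after solvent cleaning, and near-complete wetting just after plasma. Advancing angles should climb quickly over hours to days, then level off towards their original values, roughly 80–100°, by 600 hours. Receding angles will lag well behind, and SiO2 should recover more slowly to a lower plateau.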